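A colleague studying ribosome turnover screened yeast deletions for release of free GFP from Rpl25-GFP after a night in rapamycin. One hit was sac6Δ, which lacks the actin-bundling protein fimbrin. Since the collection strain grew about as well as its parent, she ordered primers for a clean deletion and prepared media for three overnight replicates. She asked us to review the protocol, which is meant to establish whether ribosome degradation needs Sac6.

The protocol relies on the health of the collection strain, which is better than a fimbrin null's should be. Passaging favors suppressors that restore growth and can leave the screened defect intact. She should expect a sick remake. Severe actin-patch mutants tolerate overnight rapamycin poorly whatever reporter they carry, and death confounds cleavage at any culture volume. We recommend this order of work.

1. Spot the parent, the collection strain and independent fresh knockouts at 25 and 37 °C. If only the fresh ones fail when warm, suspect suppression and plan from their behavior.

2. Count dead cells at zero, three and 16 hours of treatment before scaling up. The forecast for sac6Δ rests on qualitative evidence from other patch defects, so she can keep the overnight endpoint if the fresh strains survive.

3. Build an auxin-inducible Sac6 degron in parallel. Begin with 250 µM auxin for 90 minutes, confirm protein loss by blot, and add 200 ng/mL rapamycin. Run vehicle controls and auxin-treated cells without the degron.

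4. Read out early, because acute loss can still kill by morning. A wild-type time course will show the first point at which Rpl25-GFP cleavage or vacuolar delivery is measurable. Use it only if depleted cells are still alive then. The Atg11 and Atg40 colocalization used for ER-phagy does not report on ribosomes.

5. Measure overnight degradation in a milder patch mutant such as myo5Δ. Divide free GFP by the sum of free and fused GFP, and normalize to wild type. This tests the pathway, although it cannot establish a role for Sac6 itself.

6. Assay Pho8Δ60 activity under matching conditions. She can call the defect selective only if bulk autophagy remains intact.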